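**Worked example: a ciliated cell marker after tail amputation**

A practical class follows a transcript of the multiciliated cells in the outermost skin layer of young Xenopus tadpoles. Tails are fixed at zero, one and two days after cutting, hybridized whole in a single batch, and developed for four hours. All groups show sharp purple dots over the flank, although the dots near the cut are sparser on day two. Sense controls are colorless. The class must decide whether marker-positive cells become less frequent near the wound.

Before comparing fresh and healed specimens, consider where the target cells lie. For a transcript in the notochord, healing changes the assay. Reagents enter readily through a new cut but poorly once epithelium has covered it, so an unchanged transcript can seem to vanish. That situation requires tuning the procedure on sealed tails, with extended protease treatment, longer washes and about a day of color development.

These ciliated cells sit at the surface. They are bathed directly in probe, antibody and substrate on every day of the series, whether the stump is open or closed. The sharp flank staining in all groups agrees with this. The standard preparation is suitable, and the class can proceed to counting.

First, photograph the same side of each tail at a fixed magnification and illumination, focusing on the skin. Exclude specimens whose surface was torn during handling.

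Second, mark a strip of constant width immediately in front of the amputation plane, and a second strip farther up the flank. Treat any newly grown tissue as a separate region.

Third, agree on what counts as a positive cell and apply that rule to coded images. Divide the count in each strip by its area.

Fourth, compare these densities across days, using the animal as the unit of replication. The distant strip helps distinguish a local change from one affecting the entire skin. Uncut siblings of matching age provide a further check, because the ciliated population changes during normal development.

Finally, repeat the series with another batch of tadpoles under the same conditions.

A reproducible drop confined to the near strip supports the plain reading that there are fewer marker-positive cells per unit area beside the wound. It does not reveal whether cells died, spread apart or stopped expressing the gene. Harsher digestion would not help, and could strip away the very layer being counted.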